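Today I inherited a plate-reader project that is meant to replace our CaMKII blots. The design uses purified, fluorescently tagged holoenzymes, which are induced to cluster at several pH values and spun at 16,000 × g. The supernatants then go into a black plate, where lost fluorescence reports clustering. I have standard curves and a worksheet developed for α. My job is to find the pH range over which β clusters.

A quick run could give me a flat curve even where β does cluster. Its assemblies, probably smaller or looser than those of α, would largely survive that spin and fluoresce in my wells like free kinase. Changing the detector does not fix the separation. I will clear the stock for 45 min at 100,000 × g, then give the reactions 30 min at that force, both at 4 °C. Matched non-induced tubes will define background depletion. Since the tag could alter clustering, I will check untagged β by blot.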